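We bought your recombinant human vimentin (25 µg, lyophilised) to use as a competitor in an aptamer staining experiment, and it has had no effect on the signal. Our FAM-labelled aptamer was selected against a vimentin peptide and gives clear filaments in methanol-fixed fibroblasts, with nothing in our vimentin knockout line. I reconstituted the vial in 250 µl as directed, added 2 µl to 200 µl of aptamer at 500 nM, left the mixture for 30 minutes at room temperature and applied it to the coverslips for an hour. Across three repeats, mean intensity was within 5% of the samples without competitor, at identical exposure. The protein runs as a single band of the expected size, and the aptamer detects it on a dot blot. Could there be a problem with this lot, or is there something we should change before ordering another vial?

Your lot is probably fine, but there was too little competitor. The stock is about 1.9 µM, giving 18 nM vimentin against 500 nM aptamer, so one-to-one binding would remove under 4%. Your remaining protein should cover another attempt:

- Titrate the aptamer down to the lowest clear signal, ideally 25 to 50 nM.
- Use 14 µl of stock in a 50 µl mixture, giving about 500 nM vimentin, and match the buffer in your control.
- Pre-incubate for 30 to 60 minutes, then spin hard, since vimentin assembles in physiological salt.
- Invert the coverslip onto the supernatant on Parafilm, with an unrelated protein control alongside.

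If competition remains weak, try the selection peptide at 100-fold molar excess before buying more protein. Your knockout result is already the stronger evidence of specificity.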